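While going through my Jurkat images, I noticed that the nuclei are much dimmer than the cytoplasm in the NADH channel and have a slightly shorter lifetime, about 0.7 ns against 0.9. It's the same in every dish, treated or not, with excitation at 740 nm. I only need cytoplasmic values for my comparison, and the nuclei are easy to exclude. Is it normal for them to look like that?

Yes, that's normal, and 0.7 ns in the nucleus against 0.9 ns in the cytoplasm is a reasonable difference. Much of the cytoplasmic signal comes from mitochondria, where NADH is concentrated and more of it is bound to enzymes, which makes it both brighter and longer lived. The nucleus has no mitochondria and a larger share of free NADH, so it looks dimmer and decays faster.

Go ahead and exclude the nuclei, using the same masking rule for every dish. Draw the masks on the intensity image, so that you aren't selecting pixels by the lifetime you want to compare.

The one thing to watch in Jurkats is their thin rim of cytoplasm, because spatial binning can mix nuclear photons back into it. Keep binning to about 3 by 3 pixels, or apply the mask first and pool the cytoplasmic photons into one decay per cell.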